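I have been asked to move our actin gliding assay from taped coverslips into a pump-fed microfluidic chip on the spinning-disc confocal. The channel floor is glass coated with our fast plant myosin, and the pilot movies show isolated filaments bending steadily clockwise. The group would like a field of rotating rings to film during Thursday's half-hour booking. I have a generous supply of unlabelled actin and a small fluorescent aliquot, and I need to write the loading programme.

My instinct is to pack the channel, but pumping will align the filaments, and crowding seems to hold them in those streams. Rings would come later and be scarcer, even with floor space left. I'll aim for about 15 filaments/µm², around where collective motion starts, checking it as fluorescent count ÷ (area × labelled fraction). The programme will bind actin without ATP, rinse out the excess, then deliver ATP. I'll score after ten minutes. That target rests mainly on one motor, so if my chip keeps streaming, I'll check the rinse and load less.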